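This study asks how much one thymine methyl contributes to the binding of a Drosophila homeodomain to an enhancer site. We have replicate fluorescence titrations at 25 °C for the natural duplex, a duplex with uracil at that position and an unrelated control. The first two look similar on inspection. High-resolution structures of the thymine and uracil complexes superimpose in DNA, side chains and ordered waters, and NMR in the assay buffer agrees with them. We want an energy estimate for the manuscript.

A uracil substitution can understate a methyl's importance when its removal lets the complex adopt another arrangement, which may recover the lost energy. Evidence for that behavior is narrow, but with an uncharacterized complex it would justify comparing cytosine with 5-methylcytosine and footprinting free and bound DNA. Here both complexes have been examined directly, including in solution, and they have the same arrangement. We will therefore use the ordinary thymine and uracil comparison.

1. We will confirm from the run records that samples reached equilibrium and shared the same buffer, temperature and protein preparation.
2. We will fit each titration separately for Kd and inspect the residuals. If the DNA concentration is not well below Kd, we will use the quadratic binding equation to account for depletion.
3. We will check that both duplexes bind much more tightly than the unrelated control, so that the constants describe specific binding.
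4. We will calculate ΔΔG = RT ln[Kd(U)/Kd(T)] from the mean ln Kd of each duplex, taking RT as 0.59 kcal/mol. A positive value means that the methyl favors binding, and a twofold ratio corresponds to about 0.4 kcal/mol.
5. We will square the standard errors of the two mean ln Kd values, add them, take the square root and multiply by RT. Multiplying this by the appropriate t value gives the half-width of the 95% confidence interval.
6. We will read a narrow interval around zero as showing little contribution, and an interval wholly above zero as showing a favorable one. A wide interval will call for more titrations.

The manuscript will give this estimate as the methyl's net contribution under our conditions and use the structures to describe its surroundings. No further substitutions are needed.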